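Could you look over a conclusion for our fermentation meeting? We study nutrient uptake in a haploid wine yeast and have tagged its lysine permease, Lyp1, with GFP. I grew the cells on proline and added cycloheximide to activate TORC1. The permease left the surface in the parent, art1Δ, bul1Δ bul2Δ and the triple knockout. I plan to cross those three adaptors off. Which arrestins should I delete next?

Crossing them off could discard the adaptors you want. In proline-grown Σ1278b, cycloheximide internalises Can1 without any of them, although Bul1/2 are required on ammonium. Evidence for this bypass is limited, so test your permease directly.

Repeat the panel with proline and 10 mM ammonium sulfate as separate nitrogen sources, excluding lysine and other Lyp1 substrates, which could recruit adaptors themselves. Confirm that Lyp1 starts at the surface, give 50 µg/mL cycloheximide for three hours, and compare membrane-to-interior fluorescence against untreated controls. Assign adaptors for each medium before deleting anything else.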